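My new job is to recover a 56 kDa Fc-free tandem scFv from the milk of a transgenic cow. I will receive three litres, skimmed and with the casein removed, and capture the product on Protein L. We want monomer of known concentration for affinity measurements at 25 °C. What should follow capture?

My instinct is to collect the peak of the right size. But then a single coordinate would be vouching for something drawn from a complicated mixture. Whatever shares that coordinate gets added to the total, with no change in peak shape required. Arginine analysts meet this when unwashed glass vials contribute a peak at almost arginine's retention time, and their results read high.

Whey contains bovine immunoglobulins and albumin, so I have candidates. If any protein accompanies my monomer, I'll overestimate its concentration and make the affinity look weaker than it is.

In bovine plasma, Protein L eluates can contain IgG, albumin–product complexes and kappa chains of about 50 kDa that stay with monomer during size exclusion. The charts say otherwise, and IgG probably gets through because there is so much of it. Mature milk has far less, so I should measure before assuming the same.

I'll test a pilot eluate by bovine IgG ELISA. If it is positive, I'll add Protein G and keep the flow-through, since a fragment without Fc should pass, then check IgG removal and product recovery. Superdex 200 comes next. Before pooling, I'll blot for albumin and compare reduced and nonreduced silver-stained fractions, favouring those with the least material shifting from 50 to 25 kDa.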